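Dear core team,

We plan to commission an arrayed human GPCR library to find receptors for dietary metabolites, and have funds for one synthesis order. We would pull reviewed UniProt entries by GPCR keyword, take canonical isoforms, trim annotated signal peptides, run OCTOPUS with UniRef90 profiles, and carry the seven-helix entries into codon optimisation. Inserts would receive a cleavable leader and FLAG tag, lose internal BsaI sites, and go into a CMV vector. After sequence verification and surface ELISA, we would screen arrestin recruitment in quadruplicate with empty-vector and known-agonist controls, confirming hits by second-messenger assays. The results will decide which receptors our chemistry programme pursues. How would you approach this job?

With only one synthesis order, the costliest errors are those that remove a receptor before any assay can examine it. Most construction steps carry little risk. Synonymous removal of BsaI sites preserves the protein, trimming native signal peptides avoids duplicating the leader, and surface ELISA will expose poor trafficking. Canonical isoforms are a reasonable economy.

The seven-helix filter is less safe. OCTOPUS predicts topology, and genuine GPCRs can receive six or eight helices when a relatively polar helix is missed, a segment is called re-entrant, or an extra hydrophobic stretch is counted. Signal peptide trimming and UniRef90 profiles reduce these errors without eliminating them, though reports differ on how often predictors miscount GPCR helices. Since the entries are already reviewed and annotated as GPCRs, a discordant count is more likely to be a prediction error than a false receptor. As a rough illustration, a five percent error rate across 800 entries would discard 40, possibly clustered in related families. Sequencing, ELISA and agonist controls would all pass because they examine only what was ordered.

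Arrestin screening can also miss receptors that reach the surface but recruit weakly, and confirming only hits will not recover them. This matters for dietary ligands, since taste and olfactory receptors often need specialised partners or readouts. However, it limits the meaning of negatives without invalidating confirmed hits, and those plasmids remain available for another assay. An omitted receptor cannot be revisited without new funds.

The recommended approach is to proceed with one change before ordering: use OCTOPUS only to flag entries for review, and settle inclusion against a curated catalogue such as GPCRdb or IUPHAR, retaining every full-length recognised receptor whatever its predicted helix count. Some loss under the present filter is very likely, although its size will be uncertain until the rejected entries are inspected.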